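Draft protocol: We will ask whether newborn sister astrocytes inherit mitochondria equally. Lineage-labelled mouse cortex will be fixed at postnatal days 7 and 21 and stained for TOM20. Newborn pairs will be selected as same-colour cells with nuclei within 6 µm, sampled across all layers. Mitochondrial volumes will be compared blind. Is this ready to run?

Comments: Being found in a state is taken here as proof of having just entered it. That requires quick, consistent turnover, since slow turnover leaves mostly old occupants. The opposite error arises at repaired yeast DNA breaks, where an acetyl mark on new histones is probably erased so fast that deposition goes unseen.

Your pairs turn over by separating. Those that linger could have remodelled their mitochondria for days, and you would misread the result as inheritance.

Revise the selection first. Doublets contain about a fifth of labelled astrocytes on days 4, 7 and 21, even as division virtually ends. Separation slows, and many sisters seemingly stay put, so closeness does not establish youth.

1. Replace day 21 with day 4.
2. Give EdU 24 hours before fixation.
3. Select nearby EdU-positive sisters sharing a colour combination rarer than 2%, including those already apart, but only where they are the sole two EdU-positive cells in their clone.
4. Describe these as pairs under a day old.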